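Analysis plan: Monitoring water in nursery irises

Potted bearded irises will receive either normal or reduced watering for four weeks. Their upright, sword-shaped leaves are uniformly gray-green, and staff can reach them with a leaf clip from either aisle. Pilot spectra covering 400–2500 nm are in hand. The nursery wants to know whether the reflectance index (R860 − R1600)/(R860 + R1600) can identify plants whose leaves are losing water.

We will first establish whether the side scanned affects the reading, since similar appearance does not guarantee similar spectra. In wheat flag leaves, higher near-infrared and lower 1600 nm reflectance make the underside seem wetter, although the strong water bands suggest the opposite. Structure or composition is the likely cause. That evidence is narrow, and iris leaves are built differently, so we will assume neither a gap nor its direction.

1. We will mark the more exposed side of each sampled leaf and scan both sides in both treatments.
2. We will plot the mean paired difference by wavelength to predict index bias.
3. We will model side, watering and their interaction, with leaves nested within pots, and estimate any gap separately for each treatment.
4. We will repeat that test on equivalent water thickness fitted with the PROSPECT leaf model.
5. We will validate both measures against (fresh mass − dry mass)/area in a subset.

The nursery will adopt a measure that tracks watering regardless of side. Failing that, staff will scan one defined side.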